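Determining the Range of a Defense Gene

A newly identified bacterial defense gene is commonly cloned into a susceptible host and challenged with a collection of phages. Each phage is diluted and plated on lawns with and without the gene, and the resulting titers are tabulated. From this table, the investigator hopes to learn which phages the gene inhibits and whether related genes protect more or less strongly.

Plaque counts record how many infections become visible, and can miss reductions in progeny. In principle, a fivefold loss per cycle could leave counts unchanged while compounding to 125-fold over three cycles. Repeated plating cannot correct this, so every pair should also be tested for multiplication in liquid.

Grow defense and empty-vector strains to equal exponential density, inducing identically and confirming equal growth rates. Infect at 0.001 to 0.01 phage per cell, dosing cell-free medium to measure input. Shake for roughly three hours, so that the control amplifies at least a hundredfold without reaching its plateau. Remove the cells and titer on one permissive, defense-free strain.

Fold replication, R, is final titer divided by input titer. Log protection is log10(control R / defense R). Report its mean and uncertainty from at least three biological replicates beside the plating results, comparing mainly within each phage.

Evidence that liquid gives stronger, more reproducible effects comes from one abortive-infection family in enteric bacteria, and other systems may perform better on agar. Reserve "no defense detected" for pairs negative in both assays.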